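Protease inhibitors are meant to reveal which enzyme clips annexin A2, a protein on endothelial cells. I read that in serum two enzymes do it, leaving fragments of almost equal size. Inhibit either and the blot still shows a clipped band, so a guilty enzyme looks innocent.

Bacterial feeding plates mislead similarly. With free iron only just restricted, a mutant without its transferrin receptor still grows on that iron-carrying protein, probably because another transporter collects leaked iron. Both assays record an end product that can arise in two ways.

Now for my own scheduling.

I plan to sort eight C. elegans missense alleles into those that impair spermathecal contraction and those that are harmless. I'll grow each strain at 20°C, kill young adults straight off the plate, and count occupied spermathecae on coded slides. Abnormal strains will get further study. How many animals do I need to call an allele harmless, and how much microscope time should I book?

An empty spermatheca is an end product too, and anything else that empties it will conceal a weakness. Spermathecal contraction is my inhibited protease or missing receptor. The spare route may be the body wall squeezing as the worm crawls. I could call a damaging allele harmless however many worms I counted.

An RNAi knockdown can give normal occupancy yet fail most transits once immobilized. That rests on one gene, with movement's role untested, but my alleles might behave likewise.

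So I'll rank by counts and budget for movies: live adults on 5% agarose with 0.05 µm beads, first ovulation, one frame per second until exit or 30 minutes. Ten animals miss a 30% failure rate about 3% of the time. Including wild type, I'll book up to 45 recording hours, and call an allele harmless only if both assays look normal.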